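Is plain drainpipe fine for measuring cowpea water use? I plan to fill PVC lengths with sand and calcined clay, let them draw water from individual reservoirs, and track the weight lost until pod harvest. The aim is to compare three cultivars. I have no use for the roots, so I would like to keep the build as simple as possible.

Add polyethylene sleeves. Soybean grown this way stays small and shallow-rooted in bare PVC but matures healthily in lined pipe. I don't think the reason is clear enough to count on cowpea escaping, and stunting would distort water use.

Insert the tubing before filling, leaving its bottom open for wicking. Before dropping it, grow about five lined and five bare cowpea columns in random positions, with equal fertilizer and ample water. Compare mature shoot mass, rooting depth and leaf health. Unless they clearly thrive equally, line them all.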